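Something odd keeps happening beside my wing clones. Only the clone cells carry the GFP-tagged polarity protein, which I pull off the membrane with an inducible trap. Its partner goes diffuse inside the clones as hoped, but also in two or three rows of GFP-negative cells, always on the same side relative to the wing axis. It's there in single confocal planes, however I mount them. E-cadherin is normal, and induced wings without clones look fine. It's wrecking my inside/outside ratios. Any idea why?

This looks like real spread from cell to cell, assuming your protein is in a planar polarity pathway. Core complexes bridge neighbouring cells, with Frizzled on one side, Vang on the other and Flamingo on both. Suddenly stripping one component can release partners in cells with no tagged protein. With Dishevelled, Prickle release spreads distally, probably because Dishevelled holds Prickle across the junction and freed Prickle then destabilises Dishevelled in its own cell. This resembles classical domineering non-autonomy, where frizzled clones disturb distal neighbours and Vang clones disturb proximal ones. Fat and Dachsous can also give one-sided effects.

A fixed direction relative to the wing argues strongly against an optical artefact, and normal E-cadherin fits because adhesion needn't change. I'd check three things:

- Compare uninduced clones with a time course, fixing immediately after induction and then hourly, since release can fade within an hour. A trapping effect should start at the border and spread outwards. If it's there before induction, suspect a leaky trap or a partly inactive tagged allele, and separate those using clones with no trap.
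- Measure the partner's orientation as well as its intensity, since protein spread around the cell perimeter can look diffuse. Phalloidin at about 32 hours after puparium formation at 25°C should show whether prehairs turn. They typically point towards clones lacking Frizzled and away from those lacking Vang.
- Map the twin spots if these are mitotic clones, as their genotype could differ from the background. They shouldn't consistently lie on one side, though, so this is less likely.

For your ratios, stop using adjacent cells as the outside reference. Measure cytoplasmic partner in a fixed-size circle that avoids membranes, and plot it by row alongside junctional intensity and polarity, keeping the two sides separate and treating each wing as a replicate. Use reference cells where the profile reaches baseline, perhaps five to ten rows away, in the same intervein region and clear of other clones. Score clone border junctions separately because they contain membrane from both genotypes. You can probably do this with your existing images.

If reference cells are scarce, shorten the clone-inducing heat shock or otherwise make fewer clones. For independent confirmation, use another fast removal method, such as inducible protease cleavage. Null clones are worth comparing, but they have had time to adapt and may show no release even when the acute effect is real.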